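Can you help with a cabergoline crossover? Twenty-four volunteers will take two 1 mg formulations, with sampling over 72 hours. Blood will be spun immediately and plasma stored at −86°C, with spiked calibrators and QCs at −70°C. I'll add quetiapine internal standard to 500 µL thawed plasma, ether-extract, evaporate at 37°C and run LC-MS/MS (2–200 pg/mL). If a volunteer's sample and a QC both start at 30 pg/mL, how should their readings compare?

Let's trace the two tubes. Both hold cabergoline in plasma, both are frozen and thawed, and both receive the same internal standard, extraction and evaporation. We need a loss that affects one more than the other to separate their readings.

Could freezing or thawing do that? Some degradation or adsorption is conceivable, but the calibrators and QCs go through the same cycle, so a shared proportional loss cancels. The freezers differ, but at both −70°C and −86°C chemical and enzymatic reactions are extremely slow. We would need a differential loss of roughly 15% to exceed ordinary assay tolerance, and neither that temperature gap nor a routine thaw is likely to produce it. Prompt spinning also leaves little time for loss before freezing. A shared loss could matter for sensitivity near 2 pg/mL, but we are fifteen times above that limit.

We should therefore expect both to read about 30 pg/mL, agreeing within normal assay scatter, with the QC acceptable at about 25.5–34.5 pg/mL. There is no reason to expect the volunteer's sample to read systematically lower, and we need no correction for the different storage temperatures.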